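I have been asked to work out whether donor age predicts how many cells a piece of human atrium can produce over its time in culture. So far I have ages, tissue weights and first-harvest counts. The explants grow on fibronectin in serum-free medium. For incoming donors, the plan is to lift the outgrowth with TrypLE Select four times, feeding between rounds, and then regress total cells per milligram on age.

My total only describes the tissue if emerging cells can attach in every round. That worries me, because about seven minutes of TrypLE may take the fibronectin off along with the cells. Serum would bring new attachment proteins, but our medium may not. Later counts could collapse while the explants are still productive, and I would mistake a surface problem for exhaustion. No regression will recover cells that never got to grow.

So I need to renew the fibronectin after each of the first three harvests, for every donor alike.

I will take off the medium, rinse with saline free of calcium and magnesium, and apply 1× TrypLE Select at 37°C until the outgrowth releases, stopping by seven or eight minutes. After diluting and collecting the suspension, I will wash out the enzyme without shifting the tissue. Washing cannot put a coating back, so next comes 10 µg/mL fibronectin in saline over both dish and explants for 30 minutes, about 5 mL per 100 mm dish at 37°C. Then I will swap it for complete medium, incubate, and harvest near confluence, probably a week later.

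Between rounds I want to see a spreading front. Aggregates ringed by empty plastic would make me suspect adhesion, especially if time-lapse shows cells coming out and crawling back.

I should not assume our setup has this problem. The evidence is slim, and the stripping is an inference. I will first split tissue from several donors by mass into plain refeeding, recoating, and the alternative of 10 µg/mL fibronectin in the medium. Viable cells per milligram and second-to-first harvest ratios will show how much it matters here.

For the age analysis, I will sum harvests only from dishes maintained in the same way. Any that were merely refed will go into a separate analysis of first harvests alone.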